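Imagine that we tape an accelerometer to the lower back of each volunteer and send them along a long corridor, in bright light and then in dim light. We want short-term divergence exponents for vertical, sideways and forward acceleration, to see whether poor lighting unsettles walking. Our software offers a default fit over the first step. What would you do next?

I hope you would ask to see the curves. Think of healthy adults on a force-plate treadmill at their preferred pace. Log divergence shoots up for roughly half to three quarters of a stride in vertical force, for one and a half to two strides in sideways centre of pressure, and for longer fore-aft. The same window catches different portions of those curves. Wandering along the belt may contribute, but whether it does or not, we need to locate our own bends. Those numbers cannot simply be carried over to trunk sensors in a corridor.

So take a few volunteers and plot all three axes until they flatten. Draw in the step fit, the stride fit, and a fit over 10–90% of the maximum. That third choice is practical, though don't mistake it for a guaranteed gain in reliability. Units shift log curves, so specify your limits and curve length.

Does one step stay inside every rapid rise, with much the same slope when you nudge its length? Then keep it. If not, fit each axis's rise and report the lighting effect both ways.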